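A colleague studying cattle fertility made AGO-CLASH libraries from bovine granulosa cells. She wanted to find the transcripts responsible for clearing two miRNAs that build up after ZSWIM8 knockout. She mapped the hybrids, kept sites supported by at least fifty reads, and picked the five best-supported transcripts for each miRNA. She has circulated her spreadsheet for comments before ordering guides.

Drop the cutoff and rerank before ordering. Read counts track expression, binding and ligation, so real triggers may be among the discarded sites. Accept chimeras as evidence of binding. Require a perfect seed match, at most seven consecutive mismatches after it, and at least six consecutive pairs within the miRNA's last 13 nucleotides. Both paired segments need positive vertebrate phyloP scores. Order survivors by the binding energy of the miRNA's 3′ region alone, most negative first. Experience elsewhere is mixed, so check where known triggers land in these bovine data.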